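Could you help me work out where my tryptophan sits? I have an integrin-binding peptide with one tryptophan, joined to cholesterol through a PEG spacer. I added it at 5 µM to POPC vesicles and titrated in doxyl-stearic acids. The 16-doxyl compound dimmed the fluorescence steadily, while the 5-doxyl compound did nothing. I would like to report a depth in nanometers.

The silent 5-doxyl probe matters, because buried tryptophans usually respond to both. The 16-doxyl group probably snorkels up to surface residues, so your pattern gives no depth.

Titrate acrylamide with and without vesicles, exciting at 290 nm, and fit unquenched over quenched intensity to 1 + Ksv[acrylamide]. Compare emission spectra too. Confirm binding with di-8-ANEPPS, since free peptide also looks exposed. If bound peptide keeps most of its Ksv without a blue shift, place the tryptophan at the headgroups. Call it buried only if strong protection and spectral changes agree.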